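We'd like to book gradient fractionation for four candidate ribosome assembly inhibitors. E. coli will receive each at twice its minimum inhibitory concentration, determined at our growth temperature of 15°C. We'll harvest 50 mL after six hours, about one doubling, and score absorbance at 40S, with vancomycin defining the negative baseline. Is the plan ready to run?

Drug potency can shift in the cold, but your doses already account for that.

Our concern is that a single spot on a trace is serving as an identification. When unlike species register in one place, the instrument cannot say which is present. X-ray spectroscopists meet this with certain lanthanide complexes, whose intact and oxidized forms peak at nearly identical energies. For you, damage products could be scored as large-subunit precursors, while a raised baseline could hide real hits.

Please revise it first. Vancomycin can generate a 40S particle under these very conditions, possibly by lysing cells, so it cannot define zero. Use vehicle for that, keeping vancomycin and a translation inhibitor as comparisons. Add [14C]-uridine at dosing, and send samples from about five minutes and one hour as well. Pursue peaks that arise early, checking them for immature rRNA and assembly factors. Then remove the drug, add 1000-fold unlabelled uridine, and allow three hours to see whether their label reaches mature ribosomes, with a vehicle chase alongside.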